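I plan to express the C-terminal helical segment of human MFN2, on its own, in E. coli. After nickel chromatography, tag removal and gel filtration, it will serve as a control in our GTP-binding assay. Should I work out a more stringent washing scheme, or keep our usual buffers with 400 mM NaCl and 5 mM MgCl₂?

Most people would worry about leftover imidazole, but your gel filtration will remove it.

What made me pause is that you will be adding a ligand that is plentiful inside the expression host. When a protein brings its own supply through purification, little more can bind, and a negative result misleads. MFN2 constructs containing the GTPase domain do this in your usual buffers, emerging occupied and mostly dimeric. They need very high salt, with magnesium withheld until gel filtration.

But carrying nucleotide that way requires the binding pocket, which lies in the GTPase domain. Your segment doesn't include that domain, so it has no pocket to empty. Keep the 400 mM NaCl and 5 mM MgCl₂, and purify it as planned.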